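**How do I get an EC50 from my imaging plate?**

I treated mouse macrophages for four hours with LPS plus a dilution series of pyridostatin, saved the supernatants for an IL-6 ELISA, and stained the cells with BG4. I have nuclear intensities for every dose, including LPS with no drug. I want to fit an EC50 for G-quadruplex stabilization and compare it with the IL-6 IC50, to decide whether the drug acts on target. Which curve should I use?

**Best answer**

In macrophages, LPS added with or before pyridostatin can erase the drug's BG4 increase while cytokines are still suppressed. Your plate could therefore give a flat curve for an active compound, and you would wrongly call it off target.

Collect the right data before fitting anything. Repeat the dilution series without LPS, keeping the same cells and four-hour exposure. At each dose, calculate mean nuclear BG4 intensity divided by the mean for unstimulated vehicle cells. Do this in three independent experiments. Ratios consistently above one support stabilization, and if they reach a plateau you can fit a four-parameter logistic curve. Label the result as the EC50 in unstimulated cells.

For the IL-6 curve, exclude doses that reduce viability with LPS present, since the combination can be more toxic than the drug alone.

Even matching potencies would not prove that quadruplexes cause the suppression. Evidence for the LPS interaction comes from one macrophage line, so run some co-treated wells beside the new series to see whether yours behaves that way.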